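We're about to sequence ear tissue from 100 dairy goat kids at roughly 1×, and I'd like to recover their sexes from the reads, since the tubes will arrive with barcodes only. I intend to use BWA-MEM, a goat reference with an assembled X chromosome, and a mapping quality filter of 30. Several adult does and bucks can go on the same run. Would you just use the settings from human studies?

I'd let the does and bucks decide that. In modern sheep on Oar_v4.0 at mapping quality 20, X coverage relative to autosomes falls to about 0.75 in females and just over 0.4 in males, so human settings can miss ordinary females. An unfinished reference and excess filtering of repetitive X reads are competing explanations, with neither clearly ahead. Your species, reference and filter all differ, so treat a similar drop as something to watch for.

After deduplication and filtering, calculate reads per base for each chromosome. Divide X by the mean of the goat's 29 autosomes to get Rx. Its 95% interval is Rx ± 1.96 × SE, where SE is the standard deviation of the 29 separate X-to-autosome ratios over √29.

Graph kids and adults together, checking for two groups about twofold apart with the adults correctly placed. If they lie near 1.0 and 0.5, keep the human limits of 0.80 and 0.60. If they lie well below, put two limits in the gap. For sheep-like values, try intervals above 0.65 for XX and below 0.50 for XY. Label the kids only with limits that get every adult right.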